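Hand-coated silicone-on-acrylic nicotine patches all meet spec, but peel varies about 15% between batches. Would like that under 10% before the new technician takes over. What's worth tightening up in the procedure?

Tighten coat weight first, since peel follows adhesive thickness. Fix the applicator gap and drawdown speed, use a flat bed, and discard the sheet ends. Weigh punched discs after each layer, aiming for ±5%.

Next, standardise mixing, time before coating, drying and oven position. Residual solvent and nicotine both soften adhesive, and nicotine evaporates, so laminate and pouch after a fixed interval. If you cure a two-part silicone on the acrylic, check that the acrylic is equally dry each time, since leftover solvent can hinder the cure.

The peel test itself may be contributing. Keep sample age, panel cleaning, roller passes and dwell constant, and test at about 23 °C. Run six strips from one sheet first. If they scatter nearly as much as the batches despite matching weights, fix the test before the coating.

Have the new technician make a batch from the written procedure while you watch, to catch unwritten habits.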